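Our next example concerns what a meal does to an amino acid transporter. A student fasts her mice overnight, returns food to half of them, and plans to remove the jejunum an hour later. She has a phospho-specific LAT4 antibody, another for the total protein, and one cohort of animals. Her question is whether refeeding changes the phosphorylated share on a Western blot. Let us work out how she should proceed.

Most of you would scrape off the lining and run for the liquid nitrogen. Unfortunately, she could lose the whole cohort that way. LAT4 can break down in scrapings despite prompt freezing, and the likely reason is that the slide crushes cells into mucus laden with digestive proteases.

She should clean first and break cells last. She opens the jejunum, lightly wipes away its contents, and shakes short pieces through three changes of PBS lacking calcium and magnesium. Next come 30 minutes of slow rotation with 2 mM EDTA. She replaces the liquid and inverts the tube, gently for one fraction and vigorously for a second, and whole villi float free. Those are what she pellets, rinses and sonicates for membranes. Everything stays between zero and four degrees, with protease and phosphatase inhibitors.

Does the delay erase her signal? Phosphorylation changes can still be detected, and she measures them by dividing actin-normalized phospho-LAT4 by actin-normalized total LAT4. This advice rests on limited bench experience, so she should rehearse on spare tissue, watching for a fading full-length band or fragments beneath it.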